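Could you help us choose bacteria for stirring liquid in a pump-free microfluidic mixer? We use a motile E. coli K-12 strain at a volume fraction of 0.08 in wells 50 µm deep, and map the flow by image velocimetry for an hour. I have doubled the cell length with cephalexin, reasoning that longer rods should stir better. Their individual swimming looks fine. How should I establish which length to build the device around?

Your long cells come from cephalexin treatment, which can make E. coli expressing Antigen 43 aggregate heavily despite swimming well alone. Your flow maps could therefore be following clumps. Hold each preparation at 0.08 for an hour and look for aggregates. If that adhesin produces them, test both lengths in a flu deletion. Verify that deletion alone preserves collective flow and chemotaxis, and that treated mutants remain separate, normal swimmers. Rank the lengths only then, at equal volume fraction. Keep the short design available, since longer cells may generate weaker collective flow.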